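A cryogenic mill is meant to reduce material such as dried root to fine powder, using an impactor thrown back and forth by a magnetic field. Raising the rate helps only up to a point. Beyond it the powder can come out coarser, possibly because each stroke is cut short.

Isolating nuclei from frozen shrimp digestive gland has a comparable limit. Thawing in buffer is enough to liberate them, and adding the standard detergent can leave them unusable, probably because nothing now shields them from it. These procedures share no mechanism, but in both the more aggressive choice delivers less of what is wanted.

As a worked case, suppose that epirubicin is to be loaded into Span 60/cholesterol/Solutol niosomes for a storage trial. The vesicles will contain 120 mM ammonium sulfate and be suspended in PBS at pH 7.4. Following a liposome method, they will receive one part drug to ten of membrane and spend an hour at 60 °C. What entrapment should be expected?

The intensity of this step was set for a more resistant material. Once a process has all the help it needs, further help may contribute mainly damage. Temperature here is the counterpart of milling rate, and the membrane, like the thawed tissue, may need no assistance. Entrapment is therefore likely to fall short of liposome values, leaving the trial with underloaded vesicles.

The specific grounds come from doxorubicin, a stereoisomer of epirubicin. These niosomes load it better at room temperature than at 60 °C, apparently because heating drains their gradient. An outside buffer of pH 9 Tris roughly doubles measured entrapment compared with PBS, to around 55–70%. For epirubicin, both effects need checking. Compare the two temperatures in PBS and in 0.1 M Tris, pH 9.0, sampling at 15, 30 and 60 minutes. Spin a vesicle-free sample to detect precipitated drug, and use Tris-filled vesicles in Tris to measure uptake without a gradient.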